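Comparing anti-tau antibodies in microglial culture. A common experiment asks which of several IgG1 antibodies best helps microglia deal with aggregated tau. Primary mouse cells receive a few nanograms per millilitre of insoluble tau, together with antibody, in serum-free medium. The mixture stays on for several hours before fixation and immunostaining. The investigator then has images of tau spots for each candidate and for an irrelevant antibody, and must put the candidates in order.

The order should follow how much each antibody lowers cellular tau. A fixed cell shows the balance between entry and destruction, and Fcγ receptor engagement speeds destruction in lysosomes. An effective IgG1 can therefore cut staining by roughly a third to two thirds. One unable to engage the receptors may double it, apparently because its complexes enter and persist. Sorting by brightness can thus reverse the ranking.

Premix tau with 0.01–10 µg/ml antibody for 30–45 minutes at 37°C, including isotype, tau-only and untreated wells. Fix once a time course shows control tau well above background, and detect a distant epitope with a non-mouse antibody. Divide each candidate's above-background spot area per viable cell by the isotype value from the same preparation to obtain R. Rank on 1 − R across doses and three preparations.

Blocked uptake and masked detection also produce dim cells, so confirm that an effectorless variant or receptor blockade restores staining. The evidence for this pattern is narrow, and its direction needs checking whenever cells, isotype, tau dose or detection change.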